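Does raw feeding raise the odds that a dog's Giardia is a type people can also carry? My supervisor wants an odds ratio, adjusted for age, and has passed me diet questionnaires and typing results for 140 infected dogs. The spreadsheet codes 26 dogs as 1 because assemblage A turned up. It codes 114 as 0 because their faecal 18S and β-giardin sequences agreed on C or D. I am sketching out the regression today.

My outcome variable needs fixing first. Those zeros may conceal co-infections, because each PCR can preferentially copy one assemblage and these two frequently share a blind spot for B. If diet affects B carriage, my model could miss it entirely.

I'll request glutamate dehydrogenase typing for all 140, with mixed-DNA controls to confirm that the panel picks out A and B. Any dependable A or B earns a 1. A zero requires that panel to have worked and found neither. Everything else is undetermined, and I'll tabulate those by diet before fitting anything.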